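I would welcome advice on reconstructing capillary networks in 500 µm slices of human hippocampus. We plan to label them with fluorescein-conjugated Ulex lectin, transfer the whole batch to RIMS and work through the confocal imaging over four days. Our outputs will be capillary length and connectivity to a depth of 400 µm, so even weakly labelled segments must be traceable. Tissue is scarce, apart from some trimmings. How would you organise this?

Fluorescein gives less light in the presence of iohexol, the contrast agent that gives RIMS its refractive index. A slice can therefore clear well while its weakest capillaries fall below your tracing threshold, leaving breaks that resemble poor lectin penetration. Lower iohexol concentrations spare more fluorescence, so I would test OPTIClear before mounting the batch.

First, for 100 mL, combine 32 g iohexol, 25 g 2,2′-thiodiethanol and 20 g N-methylglucamine with water. Titrate to pH 7–8 with hydrochloric acid and make up to volume. Expect an index of 1.47–1.48.

Second, label the trimmings and take reference stacks in buffer. Save those acquisition settings for every comparison.

Third, equilibrate some pieces in RIMS and the rest in OPTIClear, which needs no less than six hours at 37 °C. Image them in those same liquids, measuring capillary signal over background just below the surface and at 400 µm. Fluorescein will be dimmer than in buffer even in OPTIClear, although it bleaches no faster there.

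Fourth, and most importantly, repeat on day four. Immunostained human brain looks much the same in both media at first and appears better preserved in OPTIClear after three days. That evidence is only descriptive, and your lectin may behave differently.

Fifth, if segments are too faint in both, rerun the test with a non-xanthene conjugate such as Alexa Fluor 647. Its freedom from dimming is unproven, so have an iodine-free medium as the next option.

For slices you want to revisit, I would choose PBS for storage, since staining fades in OPTIClear over time, though I can't say how much you will save.

Commit the batch to OPTIClear if deep capillaries have better signal over background on day four. If they are equally traceable in RIMS, use RIMS.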